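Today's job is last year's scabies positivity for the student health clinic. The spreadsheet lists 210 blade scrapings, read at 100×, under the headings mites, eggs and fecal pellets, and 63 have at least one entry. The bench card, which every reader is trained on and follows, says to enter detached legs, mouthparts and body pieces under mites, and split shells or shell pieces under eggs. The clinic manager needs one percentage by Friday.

Calling this figure an undercount merely because there are three headings would be a mistake. Positives go missing when readers dismiss cut mites and hatched shells as debris, leaving slides with nothing else on them marked negative. Our readers follow a card that puts those very pieces under mites and eggs, so such slides are already among the 63. I can use the ordinary calculation, with no rereading or adjustment. I will tell the manager that 63 of 210 scrapings, or 30%, were positive on microscopy.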